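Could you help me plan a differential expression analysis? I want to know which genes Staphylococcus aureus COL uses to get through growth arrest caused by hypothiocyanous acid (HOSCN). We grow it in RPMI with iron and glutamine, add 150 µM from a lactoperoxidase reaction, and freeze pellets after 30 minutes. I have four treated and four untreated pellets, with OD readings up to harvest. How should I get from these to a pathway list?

A pathway list from these pellets could be labelled "growth arrest" while describing cells that never stopped growing. COL is less sensitive to HOSCN in supplemented RPMI than in LB, although you might expect rich broth to quench the oxidant. Even 250 µM does little to growth in RPMI, whereas 135–250 µM pauses LB cultures for roughly one to two hours. That ranking rests on one strain, so confirm it before buying libraries.

1. Grow cultures in both media to OD540 0.5. Give each 250 µM from one fresh, quantified batch, alongside buffer controls, and follow them for four hours.
2. If only LB cultures stall, move to LB. If neither stalls, check the stock.
3. Titrate three independent LB cultures for a delay that outlasts your harvest. About 175 µM should suit 30 minutes.
4. Verify that viable counts have not dropped below pretreatment counts and that the reductase gene *merA* is induced.
5. Sequence those samples and compare each with its paired control.

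Keep your existing pellets, since cells can change transcription without slowing down.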